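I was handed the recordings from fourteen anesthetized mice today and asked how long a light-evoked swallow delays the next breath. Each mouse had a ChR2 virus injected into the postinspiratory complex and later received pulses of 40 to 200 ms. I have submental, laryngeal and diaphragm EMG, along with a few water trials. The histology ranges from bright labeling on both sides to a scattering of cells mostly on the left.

My delay estimate depends on which events I call swallows. I can't count on the thinly, unevenly labeled mice having a quiet submental channel. Both muscle groups may fire in reversed order, so accepting every double burst would contaminate my average.

I'll subtract submental from laryngeal peak time and regress burst duration on pulse duration, per mouse and pattern. Swallows need a positive lag, a near-zero slope and activity outlasting short pulses. Larynx-first events that stay within the pulse and lengthen with it get their own category. Evidence for that pattern is thin, so I'll compare each mouse's water trials.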